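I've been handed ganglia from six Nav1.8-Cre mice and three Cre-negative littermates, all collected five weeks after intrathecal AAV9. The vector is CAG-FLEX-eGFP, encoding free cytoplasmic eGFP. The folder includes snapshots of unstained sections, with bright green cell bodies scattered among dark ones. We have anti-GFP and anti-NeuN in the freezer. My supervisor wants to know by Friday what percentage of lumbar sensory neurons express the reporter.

Is there any reason not to stain and count? I would hesitate if this were a fluorescent tag fused to a channel such as GluCl. After intrathecal delivery, those constructs can leave so little protein in each neuron that even antibodies fail to sort positive from negative. I'd then count by in situ hybridisation for the tag's mRNA.

But this vector makes soluble eGFP, which fills the cell body, and the snapshots show it standing out before any amplification. Protein is plentiful, so ordinary immunostaining will answer the question.

I'll stain for GFP and NeuN in one batch, including a section without primary antibody to check background. I'll choose an exposure that avoids saturation and keep it for every slide. Neurons will be outlined in the NeuN channel, on sections spaced to avoid counting a cell twice, and one GFP cutoff will apply throughout.

For each mouse, I'll score around 300 neurons or more and report the percentage that are green. The injected littermates get the same treatment, to show any Cre-independent expression. The primaries can go on tonight.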